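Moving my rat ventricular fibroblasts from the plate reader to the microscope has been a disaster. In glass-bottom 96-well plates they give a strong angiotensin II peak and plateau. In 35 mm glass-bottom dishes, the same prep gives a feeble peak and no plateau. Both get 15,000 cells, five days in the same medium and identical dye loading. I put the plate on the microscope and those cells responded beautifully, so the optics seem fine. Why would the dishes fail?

The likeliest cause is cell density. A well has about 0.32 cm² of growth area, so 15,000 cells gives roughly 47,000 per cm². Spread across a 35 mm dish, the same number gives about 1,600 per cm², and even confined to a 14 mm glass inset it gives only 10,000. Sparse fibroblasts on glass spread widely and have fewer contacts and less conditioned medium. Adult mouse cardiac fibroblasts grown this way become myofibroblast-like within about five days, with weaker angiotensin-evoked calcium release and little or none of the entry that sustains the plateau. A working target for them is above about 30,000 per cm² locally, though rat cells may differ.

Match cells per area. For a 14 mm inset, seed about 70,000 cells in 250 to 300 µL on the glass alone, let them attach for two hours or so, then gently top up to 2 mL. A 20 mm inset needs about 150,000. If cells are scarce, a cloning ring or silicone insert around 6 mm across lets you keep using 15,000. Or place 10,000 cells on dry glass in a 10 µL drop no wider than 6 mm, keep it humid, and top up after one to two hours. Image within the dense patch.

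The next candidate is agonist delivery. A small addition to a large, still bath arrives slowly, blunting the peak, and dilute angiotensin II can stick to perfusion tubing. Test this on an existing dish by adding an equal volume of fresh 2× agonist directly. Use the plate's recording buffer and temperature, checking that it contains 1 to 2 mM calcium, since the plateau depends on it. Less likely is a surface difference, so if only one format comes coated, coat both alike.

For the next prep, seed insets with 15,000, 35,000 and 70,000 cells, alongside wells with 500, 3,000 and 15,000, and image everything on the microscope. If sparse wells fail and dense dishes recover, you have your answer. If dense dishes still fail, apply 1 µM thapsigargin in calcium-free buffer and add back 2 mM calcium. Normal release and entry would point to the receptor or delivery.

Meanwhile, you can collect real data in the glass-bottom plates, and unless you need perfusion or electrode access, you could simply stay with them.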